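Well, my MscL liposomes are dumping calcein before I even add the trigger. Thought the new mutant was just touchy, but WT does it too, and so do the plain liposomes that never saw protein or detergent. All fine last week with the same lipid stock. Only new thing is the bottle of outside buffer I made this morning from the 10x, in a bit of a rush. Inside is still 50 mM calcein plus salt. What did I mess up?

My bet is that the new buffer is too dilute, so the liposomes are swelling and leaking. With its counterions, 50 mM calcein adds roughly 200 mOsm to your internal salt, and the outside has to match the total.

In order of likelihood:

1. You misdiluted, grabbed the wrong 10x, or skipped salt or sucrose that you normally add separately. Remake it, checking that the stock has no crystals, and mix well.
2. The bottle or cylinder had detergent residue. Use fresh plasticware for the remake.
3. You missed a pH adjustment. This is less likely to cause dumping, but check it at 1x.

For a quick test, add plain liposomes to today's buffer, a careful remake, and last week's if any remains. Read for five minutes, then add 0.1% Triton X-100 for full release. If only today's leaks, compare its osmolality or conductivity with the remake. A low reading confirms the mixing error, while a normal reading and pH suggest detergent. Aim for an outside osmolality equal to the inside or about 20 mOsm/kg above it.

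If everything leaks, make buffer from powder and prepare fresh liposomes. Also replace any that went through a column in today's buffer, since they've already lost dye, and re-equilibrate that column with at least three volumes of good buffer first.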